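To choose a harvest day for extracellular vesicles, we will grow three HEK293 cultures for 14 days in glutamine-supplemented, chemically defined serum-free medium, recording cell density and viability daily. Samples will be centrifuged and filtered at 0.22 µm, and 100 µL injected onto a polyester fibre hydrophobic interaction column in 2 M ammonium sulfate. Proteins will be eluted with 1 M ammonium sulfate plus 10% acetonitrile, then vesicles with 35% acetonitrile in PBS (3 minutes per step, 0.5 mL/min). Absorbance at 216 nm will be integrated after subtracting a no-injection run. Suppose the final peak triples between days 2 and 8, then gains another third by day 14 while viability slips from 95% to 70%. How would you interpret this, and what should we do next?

Hydrophobic interaction chromatography was developed for proteins, and its extension to vesicles assumes that little else survives the wash and absorbs at 216 nm. Healthy serum-free cultures suit that assumption fairly well because they lack serum lipoproteins and bulk albumin.

Could the medium itself produce your peak? A no-injection blank would not correct for that. However, glutamine, other amino acids and most vitamins should leave during loading or the wash, and poloxamer, if present, absorbs very weakly. Medium ingredients also stay roughly constant or are consumed, so they are a poor explanation for a tripling. A fixed background would actually make you underestimate the fold increase.

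The assumption weakens as the culture dies. At 70% viability, the dead fraction has risen sixfold, releasing small apoptotic vesicles, membrane fragments and aggregates. Many can pass a 0.22 µm filter and elute with the vesicles you want. If the peak goes from 1 to 3 to 4 units, this material need supply only a quarter of the day 14 signal to explain the entire late gain, which is quite plausible.

I would read the early tripling as vesicle accumulation from a growing culture, and would not count the later gain as useful yield. Provisionally harvest around day 8, using your daily counts to confirm that viability is still about 90–95%. That captures three quarters of the final signal six days sooner. Next, collect the final peak from days 8 and 14 and compare particle counts, CD9 or CD81, syntenin, and contamination markers such as calnexin and histones, including fresh medium to set the baseline. Harvest later only if vesicle markers rise without a disproportionate increase in contaminants.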